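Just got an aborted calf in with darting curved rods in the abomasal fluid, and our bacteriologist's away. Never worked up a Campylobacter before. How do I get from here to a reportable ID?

Culture it microaerobically today, then confirm the species by MALDI-TOF or PCR. C. fetus is likeliest. It's zoonotic, and Brucella isn't excluded, so use a biosafety cabinet.

- Plate abomasal fluid, lung and liver on blood and Skirrow agars. Incubate at 37°C with a Campylobacter gas sachet, checking from 48 hours to seven days. Avoid 42°C and cephalothin media, which can suppress C. fetus.
- Purify the small, smooth, greyish colonies. Expect oxidase-positive, curved Gram-negative rods, best seen with a carbol fuchsin counterstain. Growth in air suggests Arcobacter.
- Without MALDI-TOF or PCR, identify presumptively alongside a control strain. C. fetus is catalase positive, grows at 25°C, and is negative for hippurate, indoxyl acetate and H2S in TSI. C. jejuni is hippurate positive.
- Refer C. fetus for genetic subspecies identification, because venerealis means a venereal herd problem that may be notifiable. Don't report subspecies fetus from growth on the standard 1% glycine plate, as some venerealis strains grow on it too.

If plates overgrow, let fluid drain through a 0.65 micron filter on blood agar for 30 minutes, remove it and incubate. Freeze spare fluid now for PCR in case nothing grows, fix tissues and placenta for histology, and continue your routine abortion screen.

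Today you can report "Motile curved rods suggestive of Campylobacter seen, culture pending", followed, if confirmed, by "Campylobacter fetus isolated, subspecies pending".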